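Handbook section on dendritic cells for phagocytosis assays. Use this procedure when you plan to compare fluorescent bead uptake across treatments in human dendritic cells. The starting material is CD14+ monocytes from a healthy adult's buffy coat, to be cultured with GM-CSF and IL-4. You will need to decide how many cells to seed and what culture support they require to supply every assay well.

The cells counted at harvest arise from monocytes that differentiate with little or no division, so output depends on input and survival. Expansion is a concern when growing cDC1-like cells from non-mobilized blood progenitors, which stall without feeders. For those, direct plating on human marrow stromal cells plus OP9-hDLL1 improves yield, with lab-to-lab differences that call for an in-house check. Monocyte cultures involve no progenitor expansion.

1. Check CD14 purity and count live cells, because contaminating lymphocytes inflate the apparent input.
2. Set aside at least twice as many monocytes as the dendritic cells you need, since some will be lost.
3. Seed one million per mL in RPMI with 10% fetal calf serum and the lab's standard GM-CSF and IL-4 doses. These cytokines drive differentiation without feeders.
4. Replenish medium and cytokines on day three to sustain differentiation.
5. Harvest on day five or six, while the cells are immature and actively phagocytic.
6. Confirm high CD209 and low CD14 to verify their identity.

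Keep this culture feeder-free, and seed more monocytes whenever you need more assay wells.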